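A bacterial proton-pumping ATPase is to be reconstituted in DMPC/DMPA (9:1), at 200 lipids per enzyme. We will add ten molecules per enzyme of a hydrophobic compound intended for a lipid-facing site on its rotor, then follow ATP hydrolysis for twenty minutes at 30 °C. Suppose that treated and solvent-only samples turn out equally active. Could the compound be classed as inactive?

Between the point of addition and the site of action lies a medium whose permeability is untested. A negative result in any such arrangement has two readings: the agent does nothing, or it does not get there. Antibiotic screens meet this problem when luminous test bacteria in agar survive around the rim of a well, probably because a hydrophobic antibiotic cannot diffuse that far.

Here the medium is lipid, and continued hydrolysis is the equivalent of the lingering light. Restricted entry would understate potency, and a useful inhibitor might be discarded.

We could conclude only that this dose fails in these lipids. A quinoline inhibitor of an ABC transporter can require roughly thirty times more compound in DMPC/DMPA than in native-like POPE/POPG, possibly because of poor penetration. That evidence is narrow, so for this ATPase it is a suspicion to test. Reconstitute also in a mixture resembling its own membrane, such as POPE/POPG (4:1) for E. coli, at the same lipid ratio. Titrate both from equimolar to at least 300-fold with identical preincubation, remembering that the highest doses may disrupt bilayers. Low-dose inhibition in the native-like mixture alone would show that the original lipids had hidden an active compound.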